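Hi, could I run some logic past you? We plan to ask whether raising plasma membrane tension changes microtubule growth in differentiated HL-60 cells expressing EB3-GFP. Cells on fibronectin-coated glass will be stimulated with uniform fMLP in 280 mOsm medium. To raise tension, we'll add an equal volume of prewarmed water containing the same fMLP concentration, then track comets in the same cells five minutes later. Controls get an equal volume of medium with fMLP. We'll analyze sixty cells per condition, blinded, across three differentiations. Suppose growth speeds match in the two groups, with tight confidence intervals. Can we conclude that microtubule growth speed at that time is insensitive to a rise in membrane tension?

I need matching speeds to mean that tension rose and microtubules ignored it. The controls cover the disturbance of adding liquid, the water is warm, and fMLP stays constant, so flow, cooling and a change in stimulus don't worry me. EB3-GFP can alter growth, but it is present in both groups. Blinding and tight intervals deal with bias and noise, provided the intervals reflect the three differentiations.

The water is harder to dismiss. It takes the medium from 280 to about 140 mOsm, and the cells stretch their membranes because water enters them. That also dilutes free tubulin, which should slow growth, while reducing cytoplasmic crowding and viscosity, which can speed it up. Ionic strength falls too. These changes act directly on polymerization, and my control reproduces none of them. Even a 30% volume increase would initially lower tubulin concentration by nearly a quarter, so I can't assume they are small.

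Would it take an unlikely coincidence for this to produce a null? I already have sizable effects pulling in opposite directions, with an unknown sum. If tension slowed growth and the more fluid cytoplasm accelerated it, I could measure an unchanged speed very precisely. More cells would not separate those contributions.

I also don't know that tension is still elevated at five minutes. Neutrophil-like cells regulate their volume and unfold membrane reserves over minutes. I could hope that the cytoplasm has recovered by then, but that same recovery would tend to remove the tension I meant to test.

So I would conclude only that growth speed is unchanged five minutes after this hypotonic shock. Calling it insensitive to tension carries a real risk of a false negative. To make that claim, I would raise tension at constant osmolarity, for example by micropipette aspiration, and confirm with tether force measurements that it is elevated when the comets are tracked.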